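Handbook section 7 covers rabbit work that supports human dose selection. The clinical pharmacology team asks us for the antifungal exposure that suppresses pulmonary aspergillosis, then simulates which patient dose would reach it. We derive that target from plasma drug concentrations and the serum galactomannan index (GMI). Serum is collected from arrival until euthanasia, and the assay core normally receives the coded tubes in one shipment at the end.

1. Assay serum before catheter surgery. Some uninfected rabbits have persistently high GMI, which mimics treatment failure and can inflate the target and the proposed human dose.
2. Prespecify a cutoff, starting at 0.5. Rebleed positives and replace those confirmed, because subtracting background cannot reliably recover a masked response.
3. Retest within a day before inoculation, and read the results before randomizing. A baseline left in the freezer reveals the problem too late for replacement.
4. Let your first batch determine reserve numbers, because prevalence is poorly established and may be zero.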